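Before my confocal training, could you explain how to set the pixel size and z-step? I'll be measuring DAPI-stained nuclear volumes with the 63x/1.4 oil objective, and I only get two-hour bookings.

For nuclear volumes, I'd use pixels of about 0.1 µm and a z-step of 0.3 µm. Your objective resolves roughly 0.2 µm laterally and 0.5 to 0.6 µm axially. Capturing all that detail takes about 0.07 µm pixels and 0.15 to 0.2 µm steps, which is worthwhile for chromatin texture but unnecessarily slow for whole nuclei.

1. Select the 405 nm laser and set the pinhole to 1 Airy unit.
2. Choose 1024 by 1024 pixels and zoom until the field is about 100 µm wide.
3. Use a dwell time near 1 µs, little or no averaging, and low laser power, with no saturated pixels.
4. Enter the z-step manually and extend the stack 1 to 2 µm beyond the nuclei at both ends, since clipped nuclei are unusable.
5. Save the settings and reuse them for every sample.

A 15 µm stack takes roughly one to two minutes, so expect 25 to 35 fields per booking after setup.

Use #1.5 coverslips and a non-hardening mountant with a refractive index close to the oil's 1.518, because mismatch distorts depth and hardening can flatten nuclei. Bring your own slide to training, and try segmenting one stack before collecting the rest.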